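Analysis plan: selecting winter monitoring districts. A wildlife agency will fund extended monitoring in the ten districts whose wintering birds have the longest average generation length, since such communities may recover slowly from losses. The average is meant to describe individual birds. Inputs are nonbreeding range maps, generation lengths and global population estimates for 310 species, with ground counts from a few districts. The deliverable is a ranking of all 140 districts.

The population estimates are global and say little about which birds are common in any district. Dividing them by range area would create noisy weights that could scramble the ranking. Local winter abundance is often nearly unrelated to generation length, so omitting it costs little.

We will therefore average log generation length equally over each grid cell's species, then rank districts by their mean cell value. Population weights will replace this only if they better predict held-out, count-weighted means for the same species. Mapped differences between districts will probably understate real ones.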